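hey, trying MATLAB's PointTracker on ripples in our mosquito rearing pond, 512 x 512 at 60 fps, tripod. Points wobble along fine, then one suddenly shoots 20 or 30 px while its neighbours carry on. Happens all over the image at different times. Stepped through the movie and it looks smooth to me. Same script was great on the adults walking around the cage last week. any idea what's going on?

Most likely the tracker is losing one ripple and latching onto another. PointTracker assumes that each small patch keeps its appearance between frames. A walking mosquito does, but ripple highlights stretch, merge and vanish, so the default 31 x 31 window can match a lookalike nearby. That gives isolated jumps in a smooth movie, whereas dropped frames or a bumped tripod would move the neighbours too.

Try BlockSize [129 129], so that each match pools many ripples, and reduce NumPyramidLevels from 3 to 1, which limits how far it can search. Also set MaxBidirectionalError to about 8 px. It is off by default, and rejects points that can't be tracked back to where they started. Keep it loose, as a strict limit can reject most water tracks, and make sure your script uses the validity output.

These values are only a starting point, and a big window runs slower and averages away fine motion. Compare widths of 31, 65 and 129 on a ten second clip, and go smaller only if jumps stay equally rare. To check any that remain, crop around them and step through with the point overlaid. If the point slides along a crest, there is too little texture in that direction to hold it. Raise MinQuality in detectMinEigenFeatures to around 0.1 to keep stronger corners.

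Then cut tracks wherever a step differs from the median of its neighbours by more than a few pixels. Expect short tracks, and redetect every 5 to 10 frames, loading the new points with setPoints. Avoid smoothing over the jumps, as that turns them into believable but false motion.

If too few points survive, the fallback depends on what you need. For ripple speed, make a kymograph along the direction of travel and measure the slope of the stripes. For how disturbed the surface is, the mean absolute difference between frames is a useful index under fixed lighting and exposure. For actual water movement, track a sprinkling of cork dust under diffuse light, because ripples travel across the water at their own speed, and even perfect tracks of them won't give you the current.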